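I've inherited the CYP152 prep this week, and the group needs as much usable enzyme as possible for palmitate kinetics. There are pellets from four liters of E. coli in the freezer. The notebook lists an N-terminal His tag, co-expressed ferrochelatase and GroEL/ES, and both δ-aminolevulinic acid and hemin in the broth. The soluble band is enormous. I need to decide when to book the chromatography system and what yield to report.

A quick purification and a Bradford number would overstate my usable yield, since something like half the protein could be heme-free despite everything in that broth. Much of it is recoverable if I supply hemin before the column, so I'll book the system for the day after lysis.

I'll clarify, remove nucleic acids with 0.1% (v/v) polyethylenimine, spin and assay total protein. Then comes the part that counts, which is 0.02 mg hemin per mg of that protein for 16 hours. If I have 100 mL at 22 mg/mL, I weigh out 44 mg. Keeping it cold, dark and gently mixed seems prudent. Next morning I'll spin, run Ni-NTA and desalt.

I'm hoping for half again as much holoenzyme, with occupancy leveling off around 75%. I'll report heme by pyridine hemochromagen alongside protein. Hemin can also stick nonspecifically, so I need the palmitate shift toward 390 nm and turnover per heme. The evidence is slim, so an untreated aliquot will tell me whether total activity really improved.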